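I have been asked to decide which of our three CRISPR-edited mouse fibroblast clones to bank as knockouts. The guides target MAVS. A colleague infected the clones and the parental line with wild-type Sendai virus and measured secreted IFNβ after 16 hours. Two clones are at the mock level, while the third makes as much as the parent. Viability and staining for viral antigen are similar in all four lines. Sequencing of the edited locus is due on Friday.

Can I take the third clone's normal interferon at face value? Wild-type Sendai can mislead when a protein supplies only part of the RIG-I signal or serves one branch, as TRAF6 does. Cells lacking such a protein can still secrete a full amount of interferon, and I would need other stimuli and readouts before calling it dispensable.

Our target, though, is MAVS. RIG-I needs this core adaptor to induce interferon, and wild-type Sendai readily reveals its loss. There is no partial contribution here for the virus to hide, so the ordinary reading holds. The third clone retains working MAVS, whether through an unedited allele, an in-frame edit or a mixed population. The other two are alive, infected and silent, as true knockouts should be.

Mutant viruses and IRF7 assays would not change this decision. I will set the third clone aside and expand the other two. Once Friday's sequencing and a MAVS blot confirm the disruption, I will bank both alongside parental cells of matching passage.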